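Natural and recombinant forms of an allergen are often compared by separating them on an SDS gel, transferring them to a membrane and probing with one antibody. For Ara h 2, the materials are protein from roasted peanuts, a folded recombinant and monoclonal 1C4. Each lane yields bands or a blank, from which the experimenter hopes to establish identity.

A band requires both protein on the membrane and recognition of that protein as prepared. A blank therefore cannot prove absence. Recognition can differ between sources, so a recombinant band validates conditions only for the recombinant. Neither ELISA binding nor abundant disulfides establishes what a blot needs. Indeed, without reduction, 1C4 binds recombinant Ara h 2 yet can miss the roasted peanut form completely, for unknown reasons. It follows that the natural protein must dictate the preparation. Heat it in SDS buffer with 75 mM DTT at 95 °C for 10 minutes before loading.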